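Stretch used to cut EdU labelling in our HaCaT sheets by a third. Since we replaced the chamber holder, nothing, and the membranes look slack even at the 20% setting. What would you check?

The new holder probably isn't transferring the motor's travel to the membrane. I'd check these in order:

- The mounting points may sit closer together, so travel only takes up slack. Compare with the old holder and adjust until the membrane is just taut at zero.
- The chamber may be slipping. Mark its edges, watch during stretching, and reseat or tighten it.
- The drive coupling may be loose or the travel setting wrong. Measure the actual displacement with calipers.

Put ink dots on a spare membrane, add medium, and photograph it at rest, at 20%, and after your usual hold. Dots 5 mm apart should reach 6 mm and stay there. If possible, match the strain your old holder delivered, or refit it. Revisit confluence and coating only once strain checks out.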